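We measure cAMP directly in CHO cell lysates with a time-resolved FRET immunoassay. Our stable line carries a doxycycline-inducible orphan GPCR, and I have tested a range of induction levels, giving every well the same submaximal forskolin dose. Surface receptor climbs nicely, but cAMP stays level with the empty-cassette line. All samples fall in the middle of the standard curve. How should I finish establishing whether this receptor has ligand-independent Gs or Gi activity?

Vary the cyclase background before drawing a conclusion. Gs and Gi oppose each other at adenylyl cyclase, so direct cAMP measurements give a net result just as transcriptional reporters do. Stronger induction could increase both inputs and leave cAMP unchanged, however well your standard curve performs.

Establish a forskolin curve in these cells, then repeat the induction series with forskolin omitted, submaximal and high. Convert signals to concentrations, keeping samples in range, and divide by empty-cassette values from identical doxycycline and forskolin treatments. Gs shows best at low background and Gi at high background. Evidence for an outright reversal is thin and comes from reporter work, so separate the pathways whether or not you see one.

At submaximal forskolin, pretreat both lines with pertussis toxin. An upward shift in the ratio supports Gi/o, and an induction-dependent climb above one supports Gs. Then knock out Gαs/olf and look for emerging suppression, first checking that forskolin still gives a workable window. Validate both manipulations with known constitutive receptors, and confirm coupling by G-protein dissociation BRET. For now, report only no net cAMP change under your condition.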